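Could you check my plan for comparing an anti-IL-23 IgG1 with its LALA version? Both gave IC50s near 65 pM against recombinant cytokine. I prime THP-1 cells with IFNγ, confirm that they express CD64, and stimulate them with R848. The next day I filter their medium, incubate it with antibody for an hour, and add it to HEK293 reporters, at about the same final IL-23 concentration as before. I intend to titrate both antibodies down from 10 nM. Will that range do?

An antibody's IC50 depends partly on whether it gets to bind the cytokine before the cytokine reaches a receptor. When producers secrete continuously beside reporters, neutralization appears to be harder. An Fc-silenced antibody can then need roughly ten times its soluble-assay concentration, while wild-type IgG1 stays near baseline, probably by anchoring to CD64 on the producers.

You filter the medium and premix it with antibody. Your reporter wells therefore contain no source of fresh IL-23 and no THP-1 cells to anchor to. Expect both antibodies to fall near 65 pM, and go ahead with your range.

1. Pool the filtered medium so that both antibodies face the same material. Titrate it on the reporters and confirm that your chosen dilution gives a strong signal below saturation.
2. Prepare ten threefold dilution points for each antibody, starting at a final concentration of 10 nM. This runs from about 150 times the expected IC50 down to about 0.5 pM.
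3. Premix for one hour as planned, keeping the time and temperature identical for both antibodies.
4. Include conditioned medium without antibody, an isotype control, and fresh medium with matching amounts of the stimulants. These show the full signal, any nonspecific inhibition, and the background.
5. Add the mixtures to replicate reporter wells and read at your usual time.
6. Fit four-parameter curves and check that each has both plateaus. Repeat on separate days, average the log IC50s, and report both values with their ratio.

That ratio should be close to one. If both curves move together, check the active IL-23 concentration first, since a tight binder's IC50 can be limited by the amount of cytokine it has to occupy. If only one moves, check that antibody's stock concentration and condition.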